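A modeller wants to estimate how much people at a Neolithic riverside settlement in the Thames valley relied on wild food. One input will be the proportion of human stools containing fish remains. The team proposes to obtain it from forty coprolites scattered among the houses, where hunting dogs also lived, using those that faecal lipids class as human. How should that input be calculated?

Simply dividing fish-bearing specimens by all lipid-selected specimens could build dogs' meals into the model. If a fraction f came from dogs, then

observed proportion = (1 − f)H + fD,

where H and D are the proportions of human and dog stools containing fish. The error is f(D − H), which a larger sample does not shrink.

We cannot assume that f is zero, since prehistoric British coprolites with human lipids can carry abundant dog DNA. Each specimen therefore needs independent host evidence, so shotgun sequence its interior, starting at about 2–4 million reads.

DNA can also arrive from soil or handling, so sequence neighbouring sediment and a blank, and compare dog and human counts and damage. Undamaged or blank-level dog reads suggest contamination. Equally dog-rich sediment leaves the producer undecided, and sparse host reads leave only the lipid attribution. List these separately.

Damaged dog reads well above human reads and controls favour a dog, without excluding eaten dog tissue. Report both results and set those specimens aside as possibly canine. Estimate H as the fish-bearing share of specimens with damaged human reads and little dog DNA.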